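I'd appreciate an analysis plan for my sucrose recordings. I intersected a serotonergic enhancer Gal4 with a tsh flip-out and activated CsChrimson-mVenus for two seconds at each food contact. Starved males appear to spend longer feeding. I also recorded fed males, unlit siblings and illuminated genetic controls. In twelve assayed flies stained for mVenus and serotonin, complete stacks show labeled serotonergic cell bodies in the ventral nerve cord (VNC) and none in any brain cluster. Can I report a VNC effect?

A quick result based on total feeding time would confuse longer sips with more frequent ones, so separate those before writing your claim.

Your anatomical reading is sound. A tsh intersection misleads when it retains brain neurons, as Trh-Gal4 can in the lateral subesophageal and posterior lateral protocerebral clusters. Those cells then have to share the attribution. You imaged the effector in the assayed flies and found every brain cluster unlabeled, so proceed normally.

1. Summarize sip duration and inter-sip interval for each fly.
2. Compare activated flies with each control, keeping fed and starved groups separate.
3. For roughly normal values, calculate Cohen's d by dividing the mean difference by the pooled standard deviation. Otherwise calculate Cliff's delta, P(test > control) − P(test < control). Give confidence intervals.

If a measure differs from both kinds of control, report that activating these serotonergic VNC neurons changes it, and specify sex and hunger state. Leave the mechanism open, since VNC serotonin also slows walking.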